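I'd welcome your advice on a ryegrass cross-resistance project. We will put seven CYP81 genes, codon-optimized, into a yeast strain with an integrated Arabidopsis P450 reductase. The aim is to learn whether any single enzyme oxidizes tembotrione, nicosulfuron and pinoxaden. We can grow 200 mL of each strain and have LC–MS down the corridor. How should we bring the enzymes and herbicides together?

People usually ask first whether plant P450s will have a suitable electron donor in yeast, but your integrated reductase provides one.

The harder matter is that you are assembling a profile across several compounds. Each way of presenting substrate to an enzyme has its own blind spots, and these get written into the profile as though they were the enzyme's preferences.

Cultures handle tembotrione but can conceal nicosulfuron activity, most likely because little gets in. Microsomes reveal nicosulfuron activity but can conceal pinoxaden oxidation, as with some wheat CYP81s, and the reason is unsettled. A ryegrass enzyme that attacks all three might score just two in either format, and you would wrongly look for a second gene.

Use both formats, validating each with a positive control on the herbicide in question. Feed tembotrione to cultures. Start nicosulfuron in microsomes, with maize CYP81A9 as its control, using 250 µg protein, 200 µM herbicide and 1 mM NADPH per 100 µL for 20 to 120 minutes at 28 °C. Try pinoxaden there too, but unless a known oxidizer validates that assay, give every negative a 24-hour whole-cell feeding beside empty-vector yeast, even when expression is confirmed.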